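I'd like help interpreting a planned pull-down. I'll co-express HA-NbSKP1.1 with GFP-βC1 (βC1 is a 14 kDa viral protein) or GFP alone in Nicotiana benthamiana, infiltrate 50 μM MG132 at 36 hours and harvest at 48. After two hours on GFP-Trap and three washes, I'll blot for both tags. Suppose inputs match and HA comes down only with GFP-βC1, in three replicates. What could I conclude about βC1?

If this experiment eventually proved misleading despite clean controls, the fault would have to lie in something peculiar to the GFP-βC1 sample. Matched inputs and the GFP control already make unequal expression and binding to GFP or beads poor explanations.

One candidate is the tag, since GFP is about twice the size of βC1 and could distort it. However, obstruction or misfolding usually loses an interaction, which would matter chiefly after a negative result. To produce this positive, the fusion would have to create a new binding surface or form aggregates that trap SKP1. That is possible, but small proteins commonly tolerate GFP, and nothing described suggests it. Confirming that the fusion still causes βC1 symptoms, or that an unrelated HA-tagged protein stays behind, would narrow it further.

A second candidate is the meaning assigned to the association. SKP1 is the adaptor of SCF ubiquitin ligases, and twelve hours of MG132 allows their substrates to accumulate. βC1 could therefore recover SKP1 through an F-box protein, as a substrate, without touching SKP1 itself. Substrate contacts are often transient, but blots are sensitive enough that this remains credible. It would leave the association real while undermining any claim of direct binding or ligase inhibition.

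The supported conclusion is that βC1, as a GFP fusion, specifically and reproducibly associates with NbSKP1.1 in extracts of co-expressing, MG132-treated leaves. The likeliest reading is that the two occupy a common complex. The experiment does not establish direct contact or an effect on SCF function. Binding between purified proteins would test directness, and a reciprocal pull-down with a small tag and no MG132 would show whether the association depends on either condition.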